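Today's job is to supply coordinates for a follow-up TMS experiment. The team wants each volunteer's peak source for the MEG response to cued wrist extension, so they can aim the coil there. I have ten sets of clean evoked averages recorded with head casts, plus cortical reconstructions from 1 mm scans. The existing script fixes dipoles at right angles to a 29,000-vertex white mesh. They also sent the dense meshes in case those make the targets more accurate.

These targets depend on dipole orientation, since changing how it is defined can move a peak by around a centimeter. I need to settle that before exporting anything.

Borrowing normals from the dense meshes is tempting, but whether copied or averaged locally, they would differ from ours by only some 10°. Good MEG resolves about 15°, so I wouldn't expect a better model. White-to-pial link vectors differ by nearer 25° and tend to improve the evidence. My afternoon should go there.

I'll pull the pial vertices with the same original indices as our retained white vertices and reuse the triangulation. Each source stays at white position w, pointing along (p − w)/‖p − w‖ toward its pial mate p. Then I'll regenerate the lead fields and invert each average under both the old and new directions.

Where free energy rises by more than 3, I'll send the link-vector peak. Where it drops by more than 3, I'll send the original, and otherwise I'll flag both. I'll include the distance between peaks, because this approach has had little validation and a better fit doesn't guarantee the right target.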